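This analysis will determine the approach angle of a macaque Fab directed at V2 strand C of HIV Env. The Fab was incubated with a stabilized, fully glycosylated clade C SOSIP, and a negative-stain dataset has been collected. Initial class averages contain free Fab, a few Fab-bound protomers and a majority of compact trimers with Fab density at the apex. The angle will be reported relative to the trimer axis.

A change of antigen would be considered if the trimers were bare and Fab appeared only on protomers. That pattern can reflect a need for occluded-open Env, which N156 glycan removal may relieve. Here, most particles are compact trimers already carrying Fab, so the epitope is accessible and the existing dataset is suitable. We will select those particles, classify and refine them without imposed symmetry, dock closed Env and Fab models, and measure the angle between the Fab's long axis and the trimer axis. Protomer classes will be reported as a minor population.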